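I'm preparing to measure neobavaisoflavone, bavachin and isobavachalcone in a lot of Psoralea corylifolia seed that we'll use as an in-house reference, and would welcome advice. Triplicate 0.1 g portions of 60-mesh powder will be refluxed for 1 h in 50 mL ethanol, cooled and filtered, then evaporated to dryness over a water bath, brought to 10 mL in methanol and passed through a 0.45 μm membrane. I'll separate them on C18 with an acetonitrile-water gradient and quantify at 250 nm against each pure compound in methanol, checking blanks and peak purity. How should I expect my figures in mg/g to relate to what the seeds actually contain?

Because the standards bypass sample preparation, any loss there would lower the result directly. The first candidate is chemical change during heating. Chalcones and flavanones can interconvert, and prenyl groups can cyclise, but these reactions generally need base, acid or harsher heat to proceed quickly. An hour in neutral ethanol at about 78 °C should change little. All three compounds are non-volatile, so evaporation is also safe provided the residue is not left baking or in strong light.

The second candidate is physical loss. Fine powder in 500 mL of hot ethanol per gram strongly favours extraction, and the liquid retained by the seed is negligible. An unrinsed filter might hold roughly 1–2 mL of the 50 mL, costing 2–4%, which rinsing recovers. At contents of a few mg/g, the final concentrations are tens of μg/mL, far below their solubility in methanol. Adsorption to a PTFE membrane from methanol should be slight, especially if the first millilitre is discarded. A substantial underestimate would require losses several times larger than these steps plausibly cause.

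The figures should therefore closely reflect the seeds' contents of the three free compounds, probably within roughly 5–10% and, if anything, slightly low. Using each compound's own standard accounts for their different absorbances at 250 nm. For 0.100 g in 10 mL, the content in mg/g is the concentration in μg/mL divided by ten, corrected for standard purity and, for a dry-weight value, moisture. One spike recovery and a second extraction of the residue would document this for the reference lot.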